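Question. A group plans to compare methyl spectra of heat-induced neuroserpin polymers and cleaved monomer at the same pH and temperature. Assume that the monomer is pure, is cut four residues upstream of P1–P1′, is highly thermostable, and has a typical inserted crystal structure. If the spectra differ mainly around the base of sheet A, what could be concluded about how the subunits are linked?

Model answer. The control has been validated by its overall fold, but will be used to interpret very local differences. A small change introduced during preparation can pass global checks and still dominate a finer measurement, where it is mistaken for the effect under study.

Here the cut shortens the inserted strand just where the differences lie. In α-1-antitrypsin, an equivalent cut by Glu-C moves methyl peaks by up to about 0.3 ppm, falsely suggesting an interface or linkage strain. Neuroserpin may behave similarly, so no conclusion about linkage is yet justified.

The group needs a reference cleaved at P1–P1′. For antitrypsin, overnight digestion with chymotrypsin supplies one, and is worth the large loss as covalent complex. Neuroserpin needs an enzyme suited to its own loop, with tissue plasminogen activator a natural candidate. They should pilot the digest, purify free cleaved protein, confirm the site by mass spectrometry, and repeat the comparison. Differences due to strand length should disappear, and only those remaining against the full-length strand should be considered as indirect evidence about linkage.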